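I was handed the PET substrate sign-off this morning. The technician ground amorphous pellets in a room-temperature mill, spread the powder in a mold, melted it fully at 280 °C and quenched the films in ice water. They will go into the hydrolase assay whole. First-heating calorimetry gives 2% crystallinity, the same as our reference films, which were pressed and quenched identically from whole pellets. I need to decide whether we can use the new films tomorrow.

Does the milling matter? It would if we were digesting the powder, because grinding can turn mobile amorphous PET into a less degradable rigid form without raising crystallinity. Then I would compare heat-capacity step heights at the glass transition. But this powder was completely melted afterward, which erases whatever the mill did to the chain packing. The films owe their structure to the pressing and quench, and those match the reference. The ordinary crystallinity comparison is enough, so I will sign them off for tomorrow.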